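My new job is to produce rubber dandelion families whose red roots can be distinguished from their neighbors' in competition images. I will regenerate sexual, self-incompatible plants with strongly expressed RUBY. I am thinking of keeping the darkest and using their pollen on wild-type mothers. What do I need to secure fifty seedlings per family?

I should reconsider the direction of that cross. Deep red lettuce regenerants can look healthy and make yellow pollen yet fail as fathers, perhaps from pigment costs. They do set seed as mothers. Whether dandelion follows suit is something I must check, and self-incompatibility makes selfing a useless test.

I will track survival, then count filled seed from about ten early heads per crossing direction on a few dark and green plants. Until those counts can size my families, I will retain paler lines and put compatible wild-type pollen on the darkest.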